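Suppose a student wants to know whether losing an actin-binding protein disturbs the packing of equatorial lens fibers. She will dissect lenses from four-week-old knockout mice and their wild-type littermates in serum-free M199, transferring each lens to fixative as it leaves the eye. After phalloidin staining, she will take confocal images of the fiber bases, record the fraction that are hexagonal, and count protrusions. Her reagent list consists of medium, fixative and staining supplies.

**1. How do these images arise, and what do they represent?**

Fixation preserves the cells as they are at that moment, and phalloidin reveals their filamentous actin. Normally, the youngest fibers, anchored at the equatorial fulcrum, show smooth hexagonal bases. Posterior lamellipodia begin in fibers that have just detached.

**2. When does serum-free medium distort that pattern, and will it do so here?**

Young mouse lenses cultured for 24 hours without serum lose their hexagonal fiber bases and grow extra protrusions. Such cultures call for 1 ng/mL FGF2 and a comparison with fresh lenses. This student's lenses, however, go straight into fixative. They have no culture period, so they already show the state that cultured controls are meant to match.

**3. How should she proceed?**

She should keep her reagent list and add no FGF2. She should score anchored and detached fibers separately, blind to genotype, so that normal lamellipodia are not counted as defects. If the knockouts consistently have fewer hexagonal bases in the anchored zone, she should conclude that losing the protein disturbs packing.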